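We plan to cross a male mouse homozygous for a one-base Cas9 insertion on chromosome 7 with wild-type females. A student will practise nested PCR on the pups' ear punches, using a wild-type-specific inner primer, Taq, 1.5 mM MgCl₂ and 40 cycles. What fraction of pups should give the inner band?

Your assay asks a single base to block a highly amplified reaction, and small obstacles often let something through. In yeast, an enzyme with a disabled active site can still inhibit growth when abundant, probably because slight activity survives. Here, Taq may well amplify the insertion allele. If you were seeking animals with no wild-type copy, that could hide them, and you would check annealing temperature and magnesium (around 0.8–1.0 mM) on known mutants, as labs differ on what suffices.

To change a call, though, the stray product must appear in a lane that should be empty. Every pup gets a wild-type allele from its mother, so none of their lanes should be. Run your usual protocol and expect a band from all of them.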